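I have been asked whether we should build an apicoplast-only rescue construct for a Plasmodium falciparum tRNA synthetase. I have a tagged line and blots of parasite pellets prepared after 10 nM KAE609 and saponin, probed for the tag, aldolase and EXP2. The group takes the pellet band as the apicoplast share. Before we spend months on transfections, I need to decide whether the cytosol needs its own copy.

These bands arise because KAE609 lets saponin release cytosol, so anything left looks organellar. Yet cytosolic enzymes can linger at 100 nM, even with aldolase gone, and escape at 1 µM, where mitochondrial and apicoplast signals persist. I could overlook a pool needing rescue.

I will give synchronized 30–34 h trophozoites 0, 100 nM or 1 µM for 2 h in normal-sodium medium, add 0.05% saponin validated for drug-dependent aldolase release, and judge tag/EXP2 against vehicle at 1 µM. Lingering aldolase means checking stage and saponin first. This dose rests on one enzyme, so I want a leaderless control to vanish.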